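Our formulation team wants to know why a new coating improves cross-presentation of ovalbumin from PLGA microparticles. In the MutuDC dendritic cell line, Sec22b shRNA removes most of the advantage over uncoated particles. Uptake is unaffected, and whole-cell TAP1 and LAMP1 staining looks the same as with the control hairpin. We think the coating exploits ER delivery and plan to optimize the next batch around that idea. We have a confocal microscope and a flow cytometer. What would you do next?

First, measure IRAP and syntaxin 6 against the Sec22b remaining in each cell. They mark storage endosomes, which Sec22b shRNA can all but eliminate while TAP1 and LAMP1 look untouched. IRAP trims peptides and its endosomes delay phagosome maturation, so losing it could erase your coating's advantage whether or not ER delivery is involved.

Co-stain each marker with Sec22b. Do the same for GM130, retain LAMP1 as the unchanged reference, and include EEA1 if you can. Acquire stacks of no fewer than ten planes, below saturation, with one set of settings for both hairpins. Make per-cell scatterplots of mean marker intensity versus Sec22b. Selective depletion should give strong positive correlations for IRAP and syntaxin 6, a weak one for EEA1 and possibly a negative one for GM130.

Next, establish whether syntaxin 6 has moved or diminished, since some resides in the trans-Golgi network. Make sum projections, outline the Golgi, and calculate integrated density over area inside and outside it. Compare the outside-to-inside ratio between conditions.

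Should the endosomes be depleted, run a 20-minute ovalbumin bead pulse with zero- and 40-minute chases. Isolate phagosomes and read LAMP1, Rab7 and surviving ovalbumin on your cytometer. Early maturation with rapid antigen loss would resemble IRAP deficiency. Measure phagosomal calnexin or TAP as a separate test of ER delivery, ideally with an IRAP-knockout line alongside. Avoid substituting an IRAP inhibitor, which reduces presentation but has no detectable effect on maturation.

Finally, confirm that shRNA-resistant Sec22b recovers both the compartment and presentation from your particles, or repeat with a Sec22b knockout. The concern comes from imaging primary mouse cells with one suspect hairpin and no rescue, and IRAP loss has not been shown to cause the knockdown's defects. If your line keeps both markers, you can reasonably set it aside. If it loses them, the knockdown alone cannot justify designing around ER delivery.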